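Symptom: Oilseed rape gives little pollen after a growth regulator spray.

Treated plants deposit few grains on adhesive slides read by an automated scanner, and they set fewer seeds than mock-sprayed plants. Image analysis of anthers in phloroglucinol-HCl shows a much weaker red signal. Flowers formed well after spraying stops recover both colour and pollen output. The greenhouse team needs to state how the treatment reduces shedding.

Look inside the anthers before recording even a probable opening failure. The red signal comes mainly from coniferaldehyde residues and can nearly disappear while the wall stays lignified and functional. The scanner cannot tell trapped grains from grains that aborted. Joint recovery does not help, because a spray can affect staining and pollen independently.

Use at least three plants each from the treated and mock groups. The first two steps decide the diagnosis.

1. Section a series from late buds to freshly opened flowers and stain with toluidine blue. Record when the septum and stomium open, taking mock plants as the schedule. Follow pollen numbers throughout, since a full young anther can lose its grains later.
2. Apply Alexander stain to intact anthers. Grains with cytoplasm turn purple, and aborted ones remain as green, collapsed walls. Shed samples miss whatever stayed inside.
3. Test surviving grains for the normal three nuclei with DAPI, and germinate them in vitro.
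4. Clear anthers and image the endothecium by confocal microscopy, using 405 nm excitation, 420–530 nm collection and the same settings throughout. Preserved fluorescence with weak staining suggests altered composition, which needs chemical analysis to confirm. Loss of both supports reduced lignin deposition.
5. Put untreated pollen on treated pistils. Failure to set seed indicates an additional female defect.

Report failed dehiscence only if anthers remain shut or open late with pollen inside. If they open with the controls but hold collapsed grains, report pollen abortion and list the colour change as a separate finding. If you cannot examine them, state that lignin content or composition may be altered and that the reason for poor shedding is unresolved.

Evidence for pale yet normally opening anthers is narrow and gives no frequency for this crop, so rely on your own sections.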